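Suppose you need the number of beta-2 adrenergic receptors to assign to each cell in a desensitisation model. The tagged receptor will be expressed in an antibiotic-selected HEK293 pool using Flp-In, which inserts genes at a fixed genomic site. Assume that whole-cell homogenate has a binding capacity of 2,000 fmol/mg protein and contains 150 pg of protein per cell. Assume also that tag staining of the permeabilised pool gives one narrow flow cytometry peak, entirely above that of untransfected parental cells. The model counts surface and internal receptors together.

**1. When would one receptor number misrepresent a selected pool?**

It would do so whenever individual cells differ greatly. That happens with the receptor GPR18 in HEK293 Flp-In pools, where resistant cells range from undetectable to strongly expressing. An average then credits too many cells with appreciable receptor and gives the brightest ones too little. With some other receptors, the same integration system produces uniform expression.

**2. Which detail decides the matter for this pool?**

The staining decides it. Separation from the parental cells shows that there is no appreciable negative population, and the narrow peak shows that the positive cells resemble one another. Because the cells are permeabilised, the antibody reaches both surface and internal receptor, which is the quantity the model uses.

**3. What number should each cell receive?**

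Multiply binding capacity in fmol/mg by protein per cell in pg and by the unit conversion factor 0.602. This gives 0.602 × 2,000 × 150 = 180,600. Assign about 180,000 receptors to every cell and run the model.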